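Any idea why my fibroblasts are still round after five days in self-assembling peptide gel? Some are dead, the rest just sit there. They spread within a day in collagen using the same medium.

Most likely they have nothing to grip. Plain self-assembling peptides such as RADA16 lack the integrin binding sites that collagen provides, so fibroblasts stay round and some eventually die. Try blending in an RGD-bearing version at about 10 to 20% of total peptide, or adding fibronectin at around 50 µg/mL.

The deaths may also reflect acid shock, since many of these stocks are at pH 2 to 3. If yours is, wash and resuspend the cells in 10% sucrose, mix quickly with peptide and add medium immediately. Change it two or three times within the first 30 to 60 minutes.

The gel could also be too dense, as cells cannot remodel it as readily as collagen. If you are at 0.5 to 1%, try 0.15 to 0.25%, pipetting gently because it will be fragile.

To separate these, run one plate with two peptide concentrations, each with and without fibronectin, and seed cells on top of preformed, neutralized gels as well. Stain for viability at two hours and check shape at days one and three. Early death points to acid or handling, staying round even on top points to adhesion, and spreading only on top suggests confinement.

If they still won't spread, blend in collagen I at 0.5 to 1 mg/mL, provided you don't need a fully synthetic matrix.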